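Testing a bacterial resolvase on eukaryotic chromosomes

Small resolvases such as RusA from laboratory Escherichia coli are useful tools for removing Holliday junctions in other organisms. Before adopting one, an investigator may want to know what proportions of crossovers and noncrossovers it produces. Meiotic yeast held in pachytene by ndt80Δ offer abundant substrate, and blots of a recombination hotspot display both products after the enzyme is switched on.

The customary correction is to subtract an uninduced culture, but this can make an impartial enzyme seem crossover-specific. Arrested cells continually form double-strand breaks, and the enzyme probably consumes fresh intermediates that become noncrossovers in the control.

Instead, allow about seven hours for normal junction formation, then stop breakage by rapamycin-driven nuclear depletion of Rec104-FRB in an anchor-away strain. Induce only when background products stop rising, usually an hour later, and verify that a rapamycin-only culture stays flat. Divide the subsequent crossover increase by the noncrossover increase. Impartial cleavage gives approximately one.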